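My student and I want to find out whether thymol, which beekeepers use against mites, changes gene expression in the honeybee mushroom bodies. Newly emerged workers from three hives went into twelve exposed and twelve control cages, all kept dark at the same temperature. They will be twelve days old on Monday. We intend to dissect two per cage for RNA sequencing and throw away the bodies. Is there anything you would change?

Please keep the bodies, because they tell you which brains are comparable. At twelve days, some caged workers resemble foragers and others nurses, with the forager share ranging from none to more than half of a cage. Mushroom body expression differs strongly between these states, so two unclassified bees per cage could fake or bury a thymol response.

On Monday, randomly sample several times the number you will sequence. Visit the three hives for returning pollen foragers and nurses with pollen in their guts, which will be your standards. Record body and gut weights. During dissection, have someone unaware of treatment grade the hypopharyngeal glands from 1 for degenerated to 5 for fully developed. Store the brains and gutted abdomens at −80°C under matching labels, without rinsing or grinding the abdomens.

Next, soak each abdomen in hexane for ten minutes and reduce the extract to about 100 µL. Analyze it by gas chromatography–mass spectrometry, spreading exposed and control samples evenly over runs. Exclude failed extracts, peaks that are not hydrocarbons, compounds that never reach 0.1%, and those detected in under half the samples of both groups. Express the remaining peaks as fractions of total hydrocarbon area.

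Now assign states, which is the decisive step. Apply Ward's clustering to Euclidean distances and let the standards identify the clusters, allowing intermediates. The groups should separate in a Bray–Curtis ordination, and the forager-like group should average lighter, with lower gland grades.

Count states per cage and treatment, then test thymol's effect on state across all sampled cage bees in a binomial mixed model, with cage nested in colony as random effects. If there is an effect, matching would erase part of the response, so pick brains randomly and publish adjusted and unadjusted analyses. Otherwise, apply a rule fixed in advance: equal state proportions in both groups, or just the commoner state if the other is rare.

Finally, fit expression ~ treatment + state + batch with those random effects, and assess overlap between thymol genes and state genes with a hypergeometric test. How much this adjustment helps has not been measured directly, so refit without state and compare.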